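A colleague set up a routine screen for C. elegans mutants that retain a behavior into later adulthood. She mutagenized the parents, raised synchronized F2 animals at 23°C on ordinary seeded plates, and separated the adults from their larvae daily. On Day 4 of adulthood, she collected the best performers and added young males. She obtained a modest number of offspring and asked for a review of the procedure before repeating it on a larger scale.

Adding males was correct, because little self-sperm remains on Day 4. The main change I recommend is a one-day FUdR treatment as the animals enter adulthood. People leave this drug out of breeding experiments because it blocks hatching and they assume the damage is permanent. Yet a short exposure followed by withdrawal can give more progeny from aged, mated hermaphrodites than males alone do. Her drug-free procedure may be giving up offspring from the very animals she wants.

She should bleach gravid F1 animals and put the eggs on seeded, drug-free NGM. At 48 hours after egg preparation, she should begin 25 µM FUdR. At 72 hours, she should wash the worms onto seeded, drug-free plates. That transfer is essential, since no benefit is established for longer exposure.

At 144 hours, she should select without sodium azide and mate the pooled animals with unmutagenized Day 1 males. The cross masks recessive mutations, so the next pulse and selection belong in its F2. Once the population clearly outperforms wild type of the same age, she can isolate 8 to 16 individuals and retest their lines on Days 4 and 5.

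Candidates then need testing as young adults, at a stimulus giving a half-maximal response, to rule out better performance at all ages. Lifespan and self-reproductive span will reveal any that just age slowly overall.

The evidence for the pulse is limited, and the dose and timing may not be optimal. Before expanding, she should set up pulsed and untreated wild type, with and without males on Day 4. She can size her collection from the viable offspring per mother and the proportion that reproduce. She should also bear in mind that the drug could confound any germline or DNA replication phenotype.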